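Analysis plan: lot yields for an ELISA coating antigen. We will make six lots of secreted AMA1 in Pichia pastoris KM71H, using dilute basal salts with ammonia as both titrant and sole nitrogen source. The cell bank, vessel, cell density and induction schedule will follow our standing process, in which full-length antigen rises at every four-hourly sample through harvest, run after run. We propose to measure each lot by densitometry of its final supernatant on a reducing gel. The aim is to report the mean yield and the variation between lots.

Use the harvest measurement as the yield of each lot, and keep ammonia as the only nitrogen source.

An endpoint can mislead when AMA1 is secreted and later destroyed. In Pichia cultures that depend on pH control for their nitrogen, proteolysis can abruptly clear the supernatant, so that a productive run resembles a failure of expression. Such a process shows a band that appears and then vanishes, and it warrants a controlled test of ammonium chloride in the starting medium. Our process, however, repeatedly accumulates intact antigen right up to harvest, and these lots will use the same cells under the same conditions. There is no disappearance for a supplement to prevent.

For each lot, we will run clarified supernatant beside a dilution series of purified AMA1 and read the full-length band within the linear range. Concentration multiplied by supernatant volume will give the yield. We will report all six values with their mean, standard deviation and coefficient of variation, and production will proceed with the medium unchanged.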